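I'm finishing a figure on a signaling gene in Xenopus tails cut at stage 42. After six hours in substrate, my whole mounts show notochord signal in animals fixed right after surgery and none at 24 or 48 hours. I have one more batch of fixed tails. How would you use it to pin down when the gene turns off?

First use it to find out whether the gene turns off at all. By 24 hours, healing has capped the notochord, and a protocol adequate for open stumps may miss RNA inside. Optimize on your late tails: increase proteinase K to 15 minutes, wash for 10 minutes each time in PBS with 0.2% Tween, and give BM Purple with levamisole a full 24 hours alongside sense controls. Do not let the early stumps decide when you stop. Evidence for these settings is slim, so reserve some tails to section and then probe.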